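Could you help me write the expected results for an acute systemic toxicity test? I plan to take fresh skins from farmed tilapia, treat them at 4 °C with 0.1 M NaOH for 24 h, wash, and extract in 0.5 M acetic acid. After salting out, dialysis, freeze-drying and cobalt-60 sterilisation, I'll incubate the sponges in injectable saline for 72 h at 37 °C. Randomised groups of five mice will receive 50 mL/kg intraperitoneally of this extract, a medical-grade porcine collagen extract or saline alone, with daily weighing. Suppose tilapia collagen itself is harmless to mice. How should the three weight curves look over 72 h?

This test responds to whatever leaches from the sponge. Dialysis and freeze-drying remove the salt and most of the acid, leaving mainly dissolved collagen, which you assume is harmless.

Could endotoxin from the skins cause weight loss anyway? Irradiation would not reliably destroy it, but mice are fairly insensitive. A 20 g mouse receives 1 mL, and clear weight loss would take roughly a microgram or more, meaning thousands of endotoxin units per millilitre of extract. Fresh skins kept cold, soaked for a day in endotoxin-degrading alkali and then washed are unlikely to leave that much.

The three curves should therefore overlap, staying level or rising gently by roughly 0.5 to 2 g over 72 h in young mice, depending on strain and age. Any small first-day dip from handling and injection should be shared by all groups. You can write that you expect no significant weight differences, no losses above 10%, and no clinical signs or deaths, consistent with no acute systemic toxicity.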